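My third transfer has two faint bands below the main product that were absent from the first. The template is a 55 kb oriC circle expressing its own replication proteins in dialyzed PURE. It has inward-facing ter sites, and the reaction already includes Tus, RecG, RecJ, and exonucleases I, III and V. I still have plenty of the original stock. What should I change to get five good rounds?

Restart from the original stock with 8% (w/v) dextran 200,000 in both the reaction and the dialysis buffer, and keep it there every round. Your extra bands are probably shortened circles made by breakage and religation, which your current additives cannot prevent alone. Their speed advantage makes droplets seem essential, but reducing their formation can be enough for five rounds. Do not continue from transfer three, because dextran is not known to clear existing parasites.

Use 50 pM template in 10 µl against 150 µl, with a 6–8 kDa membrane, and shake for nine hours at 37°C. Finish a gel sample by diluting it fivefold into replication buffer containing RNase A and supercoiling and repair enzymes for 15 minutes at 37°C. Quantify intact supercoils against a dilution series on 0.5% agarose, then dilute the crude reaction back to 50 pM for the next round.

Late lanes should look like early ones. Evidence across constructs is thin, so repeat your old conditions alongside for at least three rounds and sequence the last product.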